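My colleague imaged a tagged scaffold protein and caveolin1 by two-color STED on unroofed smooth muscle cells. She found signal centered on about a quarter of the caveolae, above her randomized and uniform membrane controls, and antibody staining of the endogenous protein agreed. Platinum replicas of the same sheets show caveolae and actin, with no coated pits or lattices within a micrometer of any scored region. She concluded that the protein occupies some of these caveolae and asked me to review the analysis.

Her conclusion is sound. Modest two-color overlap becomes misleading when caveolae sit beside clathrin-coated structures. At 40–60 nm resolution, protein on a coat's rim can spill into the neighboring caveola, and neither randomization nor a uniform membrane marker exposes this. In that situation, one labels clathrin in the same sample and scores nearby and distant caveolae separately.

Here the replicas already show that no coat lies within a micrometer of the scored regions. Spillover matters over roughly 100–150 nm, so there is no clathrin close enough to supply her signal. A third color would simply place every scored caveola in the distant group.

She should go ahead with the analysis she has. She can report the fraction of caveolin1 spots with above-background signal within about 75 nm of the center, alongside both controls and the endogenous staining. Individual spots should accompany any averaged profile, since unoccupied caveolae dilute the average. Her claim should refer to the regions she examined on the bottom membranes of fixed cells, without assigning the protein to neck or bulb from STED alone.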